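Finding almost no complex in a supernatant might suggest that the immune protein BAFF has failed to bind its soluble receptor. In fact, the complex precipitates on ice, for unknown reasons, and a cold spin sends it into the pellet. Warming that pellet brings it back intact.

Similarly, a weak ceramide signal might suggest that a tissue contains little of this lipid. But washing a watery methanol extract with hexane to remove fat also removes some ceramide. Their chemistry differs, yet both cleanups put the target in the waste.

**Study question**

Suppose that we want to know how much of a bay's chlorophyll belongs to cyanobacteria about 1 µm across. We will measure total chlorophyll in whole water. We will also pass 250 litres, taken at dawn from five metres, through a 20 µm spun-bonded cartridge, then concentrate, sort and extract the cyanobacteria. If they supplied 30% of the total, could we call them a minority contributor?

**Working it through**

Only the numerator of this fraction undergoes a cleanup. Any target removed with the unwanted material therefore shrinks the share attributed to it.

| Cleanup | Discard | Hidden loss |
|---|---|---|
| Cold spin | Pellet | Complex |
| Fat removal | Hexane | Ceramide |
| Prefiltration | Used cartridge | Small cells |

A true share of one half could thus read as 30%, so the conclusion is unsafe. Nothing as simple as warming is known to return these cells. As with the fat wash, we need a less aggressive cleanup.

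The size of the loss has to be learned by measurement. Polymer cartridges rated at 20 µm can yield just 55–65% of 1 µm cells, probably through capture within the material, and pleating helps little. Begin with 35 µm pleated polypropylene, which can equal a 5 µm track-etched membrane, and let sorting remove the extra plankton. Few products have been tested, so count cells entering and leaving your rig, using the membrane as a reference. Confirm at 250 litres, and allow for remaining losses, including sorting, before calculating the share.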